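An ecologist naturally assumes that more "plant pathogen" DNA in a pot of grass means more threat to the grass. However, the category covers parasites of any plant, and one fungus, probably living on overlooked moss, can drive the difference.

Similarly, ordinary antibody assays for the blood protein ANGPTL3 count both its active three-chain form and the apparently inactive single chains that seem to dominate serum. They overstate the active pool. Both totals admit material irrelevant to the question.

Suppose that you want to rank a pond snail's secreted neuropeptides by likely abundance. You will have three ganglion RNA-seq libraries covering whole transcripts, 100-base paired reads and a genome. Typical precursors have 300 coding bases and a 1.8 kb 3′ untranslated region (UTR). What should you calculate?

A gene's read count is also a mixture, and overstates the useful part most when that part is small.

| Total | Wanted | Also counted |
|---|---|---|
| Pathogen DNA | Grass pathogens | Probable moss parasite |
| ANGPTL3 | Three-chain form | Single chains |
| Transcripts per million (TPM) | Coding reads | UTR reads |

In ants, unexplained heavy UTR coverage can lift a scarce peptide high in a TPM ranking. Snails need checking for the same error.

Rank on coding coverage instead. Verify start and stop codons against genome alignments, divide the aligned bases between them by coding length, normalise each library, and average. Then plot each leader's reads. If they crowd into the UTR and barely touch the mature peptide region, distrust its TPM.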